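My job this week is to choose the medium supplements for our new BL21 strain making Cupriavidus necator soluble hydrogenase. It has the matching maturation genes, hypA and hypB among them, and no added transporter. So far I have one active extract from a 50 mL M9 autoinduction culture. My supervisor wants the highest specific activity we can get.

The best nickel dose differs between expression systems, and nobody knows why. Mine should need only 1 µM, with 25–100 µM bringing no benefit or a loss, whereas IPTG-induced regulatory hydrogenase can improve up to 100 µM even with a permease. Being generous would partly cover missing HypA and HypB, but would not buy me a permease's advantage. Since findings vary by lab, I will check 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 in triplicate, track growth, and use the least that maximizes U/mg.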